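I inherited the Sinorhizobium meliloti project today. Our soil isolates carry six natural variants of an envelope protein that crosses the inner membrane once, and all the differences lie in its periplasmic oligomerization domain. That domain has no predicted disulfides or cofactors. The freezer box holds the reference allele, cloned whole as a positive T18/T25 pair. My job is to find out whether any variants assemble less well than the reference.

Blue color arises whenever T18 and T25 are close enough to make cAMP, whatever brought them together. Two fusions confined to a membrane might meet often enough to max out the reporter despite poor affinity. An E. coli protein might also hold them together. I can't tell whether either applies, but it means six blue full-length variants would not demonstrate equal assembly.

I therefore need the domain to find its partner unaided. I'll drop the tail and membrane span, retain everything from the periplasmic boundary onward, and attach the tags at the new N-terminus. Leaving out an export signal is intentional, since I want these proteins in the cytoplasm.

The reference domain goes first, against empty vectors. If it is strongly positive, I'll pair each variant with itself on the same plate and blot the faint ones. I'll make whole-protein pairs too, though their color cannot cancel a defect in the free domain.

This strategy isn't broadly tested, so I'll crosslink representative intact variants in cells. If the reference domain stays white, I'll switch to crosslinking altogether.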